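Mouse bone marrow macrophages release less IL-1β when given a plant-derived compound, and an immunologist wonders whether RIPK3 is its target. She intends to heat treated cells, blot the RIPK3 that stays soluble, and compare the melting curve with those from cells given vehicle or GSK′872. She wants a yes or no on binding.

A melting curve reports heat stability, so it reveals binding only when binding changes that stability. GSK′872 binds purified RIPK3 without detectably moving endogenous RIPK3's cellular curve. Few cell types have been examined, but she should expect an unresponsive control, which makes a negative uninterpretable.

She should therefore start with recombinant mouse kinase domain, where GSK′872 works. She can titrate her compound in a SYPRO Orange melt beside 30 µM GSK′872, then in a kinase assay beside 1 µM. Stabilization plus inhibition supports binding. If only GSK′872 responds in both, kinase-domain binding is unlikely.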